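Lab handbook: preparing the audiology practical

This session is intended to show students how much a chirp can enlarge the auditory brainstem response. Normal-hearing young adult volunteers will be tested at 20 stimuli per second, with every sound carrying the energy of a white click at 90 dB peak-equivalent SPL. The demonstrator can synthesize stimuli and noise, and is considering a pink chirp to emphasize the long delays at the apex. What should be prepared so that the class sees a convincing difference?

A demonstration built on the pink chirp alone would leave students underestimating what chirps can do. Its wave V gain is small and its wave I gain is slight or absent. The basal response falls by up to a third relative to a matched click, probably because strong low frequencies stimulate the base out of time with its high-frequency input.

1. Make the main stimulus white. The response from below 0.5 kHz grows by around 40%, just as it does with pink, while the higher bands stay close to their click amplitudes. This choice matters most to what the class will see.

2. Sweep upward from 0.25 to 8 kHz, compensating a delay of 4.54 × f^(−0.436) ms, with f in kHz. Sending low frequencies first offsets their longer travel time and synchronizes the responses.

3. Pair each chirp with a click of identical spectrum and energy. Otherwise students will confuse the effect of timing with effects of level or spectrum.

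4. Record both members of the pair in each volunteer. Sliding click responses along the time axis preserves their amplitudes and cannot show a loss.

5. If pink is wanted as a contrast, record both pairs in the same volunteer, in quiet and in spectrally matched noise highpassed at 2 kHz. Set the noise to 80 dB SPL before filtering. It masks the base, so subtracting the masked trace from the quiet trace recovers the basal contribution.

6. Give the class a common score. One option is to align the basal waveforms, integrate absolute amplitude from 2 to 9 ms, and work out 100 × (chirp − click)/click. Negative values mark a loss, and students should expect these with pink and values near zero with white.

When time allows only one pair, run the white chirp and white click in quiet.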